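When does a negative test mean that something is absent? Analysts identify galactose at the ends of sugar chains by seeing whether an enzyme removes it. In zebrafish eggs, galactose can be attached to a second galactose, an arrangement that resists the usual bovine enzyme. It goes uncounted even while ordinary standards digest perfectly. A control vouches only for the form of the target that it contains.

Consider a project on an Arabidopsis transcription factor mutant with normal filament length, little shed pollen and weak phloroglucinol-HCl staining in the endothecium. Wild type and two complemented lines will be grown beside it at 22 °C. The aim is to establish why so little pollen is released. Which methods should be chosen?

The only chemical clue comes from a specific reaction validated on normal material, and abnormal material may escape it while remaining abundant. Wild-type lignin is the ordinary standard here. Phloroglucinol, which principally detects coniferaldehyde residues, may miss mutant lignin as the enzyme misses the unusual chain. The resulting underestimate would invite a story about weak walls trapping pollen.

That story can be false. Anthers may lose virtually all staining, probably through a change in lignin composition, yet remain autofluorescent and open normally while pollen aborts within. Even a tentative claim of impaired dehiscence must await direct inspection, and complementation is no substitute, because a gene can control the two traits separately.

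Use at least three biological replicates. In toluidine blue sections of stages 11 to 13, check septum opening at 12 and stomium opening at 13. Examine intact anthers with Alexander stain, and image autofluorescence at matched settings, exciting at 405 nm. Assign retained pollen with late or absent opening to failed dehiscence, and collapsed grains with timely opening to abortion.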